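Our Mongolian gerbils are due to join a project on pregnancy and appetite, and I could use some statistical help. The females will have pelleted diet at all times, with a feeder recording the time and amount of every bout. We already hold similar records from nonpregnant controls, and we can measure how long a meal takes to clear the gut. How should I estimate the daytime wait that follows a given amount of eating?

A quick interval-to-meal-size ratio mispredicts daytime waits in freely chow-fed male Wistar rats, where calculated gut fullness does better. If gerbils are similar, it would distort your estimates, so check first.

Measure the seconds T needed to clear x grams, and fix k = 2√x/T. From zero after a long pause, update fullness each bout: max(0, √previous − k × seconds since eating/2)² + grams eaten.

Using some controls' daytime records, calculate the first-meal ratio and fit lines with intercepts on meal size and on fullness. Compare errors in the remaining controls. Adopt the best predictor, preferring simplicity in ties, or report intervals and sizes separately if none beats the mean interval.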